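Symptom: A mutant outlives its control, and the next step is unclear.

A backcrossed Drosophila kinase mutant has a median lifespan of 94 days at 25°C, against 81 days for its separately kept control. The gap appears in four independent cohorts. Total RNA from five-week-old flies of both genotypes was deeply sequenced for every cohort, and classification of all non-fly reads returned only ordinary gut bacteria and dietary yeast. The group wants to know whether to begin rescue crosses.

Action: Proceed with the usual analysis. A gap between separately kept stocks can mislead when a hidden infection, especially Nora virus, shortens the control's life. That concern applies to untested stocks, particularly when the mutant merely reaches a normal lifespan. Here, RNA from aged flies in every cohort contained no viral reads, and the control lives as long as a healthy fly should. There is no reason to bleach and repeat. Compare cohort medians by ANOVA and, if the difference is supported, begin the rescue crosses.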